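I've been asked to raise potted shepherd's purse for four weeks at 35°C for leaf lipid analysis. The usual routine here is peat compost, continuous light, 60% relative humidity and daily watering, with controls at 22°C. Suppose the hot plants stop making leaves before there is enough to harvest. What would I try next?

I notice that the humidity setting stays put while the temperature climbs. Warmer air at the same percentage pulls harder on any wet surface, so a living thing in it faces drying as well as heat. Here the vapor pressure deficit doubles, from about 1.1 to 2.2 kPa. The leaves might outrun their roots even in wet compost, and I would wrongly write off 35°C as too hot.

Potted Arabidopsis needs at least 80% humidity for weeks of growth above about 32°C, probably for this reason, and with it can grow at 36°C. That rests on one laboratory's experience, and for shepherd's purse it is only a suspicion. So before lowering the temperature, I'll grow matched pots at 35°C in 60% and in at least 80% humidity, logging both at leaf height. If dry air is the obstacle, the humid set should keep producing leaves.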